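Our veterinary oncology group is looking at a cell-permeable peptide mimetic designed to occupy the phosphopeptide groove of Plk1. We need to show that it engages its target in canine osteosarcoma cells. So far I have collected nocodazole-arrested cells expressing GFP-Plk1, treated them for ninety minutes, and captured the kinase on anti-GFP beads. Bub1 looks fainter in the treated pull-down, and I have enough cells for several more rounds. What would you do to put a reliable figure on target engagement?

I would first find out whether Bub1 also leaves a Plk1 that your mimetic cannot block. Its docking site is made by Cdk1, whose activation Plk1 supports. Probably through that feedback, a Plk1 inhibitor can strip away something like half of a Cdk1-primed partner without displacing it. Neither the arrest nor added okadaic acid guarantees protection.

Start by designing a resistant canine bait. Mutate a residue that contacts the mimetic, then test the purified protein for both retained phosphopeptide binding and resistance. This may be difficult in the groove, where drug and partners share contacts, and a binding-dead protein is useless here. Do not assume that F559D will work, as it addresses a separate allosteric pocket.

Next, change your reporter to PBIP1/CENP-U, whose docking site Plk1 makes itself. Treat wild-type and resistant lines with vehicle or mimetic, save inputs, and capture as before. Use a gel that separates the PBIP1 forms and an antibody that sees the phosphorylated dog protein.

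Measure the upper, phosphorylated band, subtract background, and divide by captured GFP-Plk1 to get R. For each line, the fraction retained is F = R(mimetic) / R(vehicle), and apparent engagement is 1 − F. You want F to drop with wild type and hold near 1 with the resistant bait. If a fully resistant bait loses signal too, that loss is indirect or off-target. The expression 1 − F(wild type) / F(resistant) offers an unvalidated adjustment, provided indirect effects multiply recovery equally in both lines.

Finally, measure the upper and lower input bands individually. The mutant can sustain its own priming, so it cannot vouch for wild-type cells. If their upper band fades, reduce the time or concentration.

Support for this approach is limited, and laboratories have not all seen the same behavior. Keep Bub1 on the blots from both baits to test it in dog cells.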